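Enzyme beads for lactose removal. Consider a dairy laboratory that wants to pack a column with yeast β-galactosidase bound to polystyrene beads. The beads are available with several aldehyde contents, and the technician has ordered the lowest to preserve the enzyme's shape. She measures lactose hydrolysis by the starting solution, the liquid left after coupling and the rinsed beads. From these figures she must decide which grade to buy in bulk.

Limiting attachment points makes sense when the surface between them is inert, as it is in agarose. Polystyrene adsorbs protein by itself. On such a material, fewer reactive groups may mean more exposed hydrophobic surface, which can be more damaging than additional covalent bonds. On lignin, the penalty for sparse groups can reach tenfold or more. The mechanism is inferred, and its extension to polystyrene needs checking as follows.

Begin with a heavily functionalized grade, using about 1.5 mmol of aldehyde per gram as a provisional target. Run lower and higher grades beside it, with the same contact time and 5 mg of protein per gram.

Next, treat some beads with sodium borohydride, rinse them and offer them enzyme. Their aldehydes are gone, so substantial uptake demonstrates noncovalent adsorption.

Choose among grades by activity per gram of washed beads. Two ratios help explain the ranking:

Yield = (offered activity − supernatant activity) / offered activity.

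Recovery = specific activity of bound enzyme / specific activity of free enzyme.

Yield can be nearly perfect on almost inactive beads. When high yield accompanies low recovery and strong uptake by reduced beads, cover the backbone. Incubate the carrier overnight in 10 mg/mL polyethyleneimine at pH 10, reduce with borohydride and wash. Then bind the enzyme ionically for one hour in 10 mM phosphate at pH 8. Where a covalent link is needed, graft glucosamine and oxidize it with periodate instead. Ethanol, glycerol or detergent in the binding mixture is unlikely to help.

For reversibly bound enzyme, wash a sample with 3 M sodium chloride and then ethanol, and examine the fractions by gel electrophoresis. Protein that emerges only in ethanol points to remaining hydrophobic contacts. Finally, confirm that activity survives repeated reactions.

Coatings can also alter enzyme location and diffusion, so improvement does not prove the mechanism. Some enzymes will need another support, while many lipases are activated by hydrophobic surfaces and fall outside this advice.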